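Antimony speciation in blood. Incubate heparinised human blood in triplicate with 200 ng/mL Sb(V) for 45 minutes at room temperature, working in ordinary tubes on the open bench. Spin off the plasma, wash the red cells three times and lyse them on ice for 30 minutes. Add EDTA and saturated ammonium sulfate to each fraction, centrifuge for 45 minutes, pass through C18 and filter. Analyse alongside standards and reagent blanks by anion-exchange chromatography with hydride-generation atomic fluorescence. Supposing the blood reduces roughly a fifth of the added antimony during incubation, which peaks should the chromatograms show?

A fifth would be about 40 ng/mL Sb(III), but it must survive until analysis. Oxygen alone oxidises it slowly in clean, neutral solution. Aerated blood is less forgiving, because haemoglobin autoxidation and trace iron supply reactive oxidants, and there is only about 0.3 µM Sb(III) to consume. Cellular thiols offer some protection, but stabilising EDTA arrives only after incubation, washing and lysis, well over an hour in. Reoxidation could therefore erase the evidence of reduction. Include EDTA from the start in parallel tubes, and check recovery of an Sb(III) spike. As written, expect Sb(V) in both fractions, with the Sb(III) peak probably much smaller than predicted or absent.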